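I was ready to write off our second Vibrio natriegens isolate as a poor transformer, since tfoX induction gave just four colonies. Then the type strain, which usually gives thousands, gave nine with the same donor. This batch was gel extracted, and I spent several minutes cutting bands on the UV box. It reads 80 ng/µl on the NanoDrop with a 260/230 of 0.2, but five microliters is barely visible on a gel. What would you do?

I'd remake the donor and retest both strains. Your positive control failed, so this experiment says little about the isolate, and four colonies against nine is even encouraging if they are real.

You probably added very little DNA, and what you added was damaged. Five microliters at 80 ng/µl would be 400 ng, a bright band, so a barely visible one suggests a few ng/µl at most. The 260/230 of 0.2 points to guanidine carryover from the extraction buffer, which makes the NanoDrop reading unreliable. Several minutes of UV can also ruin a long donor without changing its size, so adding more of this batch is unlikely to rescue it.

Amplify again from the original template or, better, genomic DNA from a verified transformant, which gives you the whole donor in one PCR. Avoid using the irradiated fragment as template. Pool a few reactions, and if there is one dominant band, simply column purify with two washes and a dry spin. If the template is a plasmid carrying your marker, treat with DpnI first. If you must cut a band, use blue light, or locate it from a sacrificial side lane while keeping the rest off the UV box. Quantify by Qubit or against a mass ladder.

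Then transform both strains on the same day with your usual amount, or about 50 to 200 ng, including a no-DNA control and viable counts for each. Add an older donor that worked, or genomic DNA from a marked strain, as a separate control. Meanwhile, restreak the four colonies and check them by junction PCR, since one correct integration shows that the isolate can transform.

If the type strain fails even with proven DNA, start again from its frozen stock with fresh IPTG and check the tfoX plasmid and selection plates. If it returns to thousands while the isolate stays low, try a donor with the isolate's own 3 kb arms before giving up on it.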